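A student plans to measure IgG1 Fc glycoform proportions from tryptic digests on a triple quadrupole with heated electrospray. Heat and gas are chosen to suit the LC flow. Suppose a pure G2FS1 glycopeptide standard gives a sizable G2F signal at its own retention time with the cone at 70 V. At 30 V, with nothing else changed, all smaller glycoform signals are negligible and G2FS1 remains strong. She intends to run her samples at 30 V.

Question 1. When does adjusting the cone fail to deal with in-source fragmentation?

It fails when the loss responds to other settings. For a Lys-C IgG1 Fc glycopeptide on a Xevo TQ-S, fragmentation declines with lower desolvation temperature, gas flow and, more weakly, capillary voltage, yet changes little during cone and offset tuning. A flat cone response there can conceal damaged ions.

Question 2. Which fact settles this student's case?

Her smaller signals disappear when the cone alone is lowered. Because the standard is pure, native G2F cannot account for them. Taking D as the G2F area and P as the G2FS1 area at the parent's retention time, the fragment fraction F = D/(D + P) drops to nearly zero. Other losses are negligible as well, and she retains a strong parent signal.

Question 3. Should she also reduce the heat and gas?

There is no need, because those settings suit her flow and no appreciable fragmentation remains to remove. The usual remedy works here, so she should run the samples at 30 V.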